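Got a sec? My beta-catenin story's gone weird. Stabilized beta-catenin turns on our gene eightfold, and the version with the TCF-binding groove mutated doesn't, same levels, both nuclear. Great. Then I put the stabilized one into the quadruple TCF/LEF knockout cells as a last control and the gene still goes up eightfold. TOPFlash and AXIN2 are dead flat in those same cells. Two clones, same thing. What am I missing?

My best bet is that beta-catenin is activating your gene through another partner that uses the same groove. The mutant shows that this surface matters, but it isn't specific for TCF, since cadherins, APC and ICAT all bind there too. With TOPFlash and AXIN2 flat in two clones and your induction undiminished, leftover TCF is a poor explanation.

The simplest version is that another transcription factor recruits beta-catenin to the gene. SOX proteins, FOXOs and nuclear receptors are reasonable candidates if your cells express them. The alternative is that excess beta-catenin soaks up a groove-binding protein and induces the gene indirectly.

I'd first run the groove mutant alongside stabilized beta-catenin and empty vector in the knockout cells, to confirm that the groove still matters there. Include untransfected cells treated with about 3 to 6 µM CHIR99021 or with Wnt3a, and measure your gene's intronic RNA at 2, 4, 8 and 24 hours. An early rise that disappears with beta-catenin siRNA suggests a direct response at endogenous levels. If only the construct works, titrate it down, because you may be seeing an overexpression effect.

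To separate recruitment from sequestration, try stabilized beta-catenin lacking its C-terminal activation domain. It should still soak up groove binders but activate poorly. Then do beta-catenin ChIP or CUT&RUN in the knockouts, where a real peak near your gene should persist while the AXIN2 peak vanishes. For ChIP, add DSG before the formaldehyde, since beta-catenin doesn't bind DNA directly.

To find the partner, compare both versions by IP and mass spectrometry from knockout nuclear extracts, using TurboID if the interaction won't survive lysis. Prioritize proteins lost with the groove mutant whose motifs sit under your peak, and knock down the best few. If there's no peak, look among the same hits for a sequestered repressor.

For now, I'd describe the induction as groove-dependent and TCF/LEF-independent, which could well be the more interesting story.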